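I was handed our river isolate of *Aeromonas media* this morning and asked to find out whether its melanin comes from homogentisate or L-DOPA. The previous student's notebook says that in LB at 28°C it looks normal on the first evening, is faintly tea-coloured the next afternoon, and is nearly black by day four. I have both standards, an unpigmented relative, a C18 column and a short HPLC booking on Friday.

My instinct is to inoculate today and take the darkest broth I can get on Friday. But I am measuring the precursor, and the colour shows what has already been made from it. Homogentisate could be nearly exhausted by the morning after that faint tea colour, with most of the darkening still ahead.

So I need to be here tomorrow to collect at the very first tint. I will trust the flask over the notebook's clock. The exact peak is not well established, and the evidence is mostly from one strain, so I will also sample roughly 6 and 12 h either side. If Friday allows only one culture sample, it will be the first-tint tube.

Each sample gets spun, acidified with 100 µL of glacial acetic acid per mL, spun again and kept at −20°C. I will look for homogentisate at 290 nm and spike to confirm it.

I will run the unpigmented relative too if time permits, since L-DOPA could turn up in both. If I find no homogentisate, I will try earlier before dismissing pyomelanin.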